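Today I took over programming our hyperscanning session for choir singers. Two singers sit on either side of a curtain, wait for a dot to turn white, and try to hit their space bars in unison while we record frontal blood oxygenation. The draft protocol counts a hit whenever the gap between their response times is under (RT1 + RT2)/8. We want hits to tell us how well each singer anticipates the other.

I see a loophole: singers who both pounce on the dot will match through similar reaction speeds alone. I will taper the allowance, using A = (exp(RT) − 1)/2.5 for times below 1.6 s and A = RT beyond, all in seconds. A hit will need an unaltered gap under (A1 + A2)/8. Singers will hear that quick responses make matching harder, but nothing about the formula or breakpoint. This has not worked uniformly elsewhere, so I will check that pilot pairs who pounce really score below pairs who coordinate, and taper further if they do not.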